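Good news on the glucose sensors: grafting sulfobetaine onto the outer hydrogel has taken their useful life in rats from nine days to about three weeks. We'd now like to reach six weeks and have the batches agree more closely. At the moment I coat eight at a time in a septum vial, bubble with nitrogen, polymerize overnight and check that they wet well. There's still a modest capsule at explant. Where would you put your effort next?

I would make the grafting reproducible first, since your best batches may already be much closer to six weeks. The likeliest variable is residual oxygen, followed by uneven initiation and sensors touching. Hold them apart in a rack, sparge for a fixed 30 minutes, and keep them under slight nitrogen pressure, because pierced septa leak overnight. Use fresh initiator and fix the temperature, time and monomer lot.

Replace the wetting check, since both patchy and overgrown sulfobetaine layers can wet well. Add two spare sensors per batch for fluorescent fibrinogen imaging against an ungrafted control, and record every sensor's sensitivity and response time before and after coating.

Compare hydrated coated and bare surfaces by optical profilometry too. Unrestricted growth can leave a zwitterionic brush micrometres thick and rough, which may promote a capsule, though this is uncertain for sulfobetaine. If yours are clearly rougher than bare, try shorter chains. With atom transfer radical polymerization, add one free sacrificial initiator per ten monomers, and confirm grafting by surface sulfur, since wetting may barely change.

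Next, find out what fails at three weeks by recalibrating freshly explanted sensors in glucose, alongside others kept in glucose buffer at 37 °C. If sensitivity returns outside the animal, the tissue is limiting, and even a modest capsule can do that. If it stays low, suspect membrane fouling or the sensing chemistry, with decay in the buffer controls pointing to the latter.

If tissue is the limit and the coating is smooth, slow local dexamethasone release is my best bet for six weeks, along with rounded edges and anchoring to reduce motion. It must last the whole period, as inflammation returns when the drug runs out. If the sensing chemistry is fading, stabilize that before any further coating work.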